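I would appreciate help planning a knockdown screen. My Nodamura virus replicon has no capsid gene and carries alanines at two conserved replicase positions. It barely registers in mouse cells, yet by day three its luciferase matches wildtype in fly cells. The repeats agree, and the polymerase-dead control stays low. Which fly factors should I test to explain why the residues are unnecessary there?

Screening host factors assumes that the light comes from mutant RNA, but wildtype revertants can take over by day three, even without spread. Your controls cannot exclude that.

First, sequence DNase-treated input and fly-cell RNA from 24, 48 and 72 hours, using RT-PCR across both sites. At each changed base, divide the wildtype peak height by the total. A rising fraction means the residues matter in fly cells too; repeat from a freshly verified clone to check for contamination. Screen only if the whole replicon stays unchanged and early kinetics match wildtype.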